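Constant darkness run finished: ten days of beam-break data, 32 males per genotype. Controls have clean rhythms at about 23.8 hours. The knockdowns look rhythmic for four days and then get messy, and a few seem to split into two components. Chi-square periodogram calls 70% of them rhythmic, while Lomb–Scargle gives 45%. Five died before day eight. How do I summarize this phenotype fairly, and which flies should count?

I'd describe it as initially rhythmic, with progressive loss of coherence in constant darkness and possible splitting in a minority. A single percentage hides that time course, and the two tests can reasonably disagree on unstable rhythms.

- Count every fly that survives the full recording and is still moving at the end, including arrhythmic ones. Exclude the five early deaths and any later ones, report deaths by genotype, and check whether including their early data changes anything, omitting the last day or two of life.
- Compare days 1 to 5 with days 6 to 10 in both genotypes. Make rhythm strength per fly your main measure, and test the genotype by window interaction with fly as a random effect. Note that you chose the windows after seeing the data.
- Use your lab's usual periodogram and threshold as primary, and report the other alongside it, with matching period ranges and significance levels.
- Give periods only for flies with one clear peak, remembering that five-day estimates are coarse.
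- Have someone blind to genotype classify actograms as rhythmic, complex or arrhythmic. Show individual double-plotted examples, since averaging flies that drift apart mimics damping.

Before claiming splitting, repeat for at least 14 days with both parental controls, because six messy days can't reliably resolve two nearby periods.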